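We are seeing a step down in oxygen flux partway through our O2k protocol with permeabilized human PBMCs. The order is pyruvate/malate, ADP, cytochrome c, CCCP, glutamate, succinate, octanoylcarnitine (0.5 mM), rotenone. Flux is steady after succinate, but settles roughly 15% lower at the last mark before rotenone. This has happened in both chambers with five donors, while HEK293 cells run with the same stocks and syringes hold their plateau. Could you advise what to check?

The likeliest cause is the 0.5 mM octanoylcarnitine, which can lower uncoupled flux in PBMCs while leaving HEK293 cells unaffected. This alone doesn't indicate defective fat oxidation. The alternative is gradual decline from excess CCCP.

1. Check your traces. A drop starting at the addition implicates octanoylcarnitine, whereas earlier drift suggests CCCP.
2. Split one preparation, adding octanoylcarnitine to one chamber and an equal volume of its vehicle to the other simultaneously.
3. If only octanoylcarnitine lowers flux, omit it from this protocol. Measure fat oxidation in a parallel, coupled chamber, adding ADP, 0.1 mM malate, octanoylcarnitine and cytochrome c, then subtracting the low-malate flux. Titrate octanoylcarnitine from about 25 µM and take the lowest saturating dose. Failing that, try 5 to 10 µM palmitoylcarnitine, checking it for inhibition too.
4. If both fall, use less CCCP or titrate it after the substrates.

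For existing runs, report the succinate plateau as maximal capacity and flag the rates after rotenone as possibly underestimated.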